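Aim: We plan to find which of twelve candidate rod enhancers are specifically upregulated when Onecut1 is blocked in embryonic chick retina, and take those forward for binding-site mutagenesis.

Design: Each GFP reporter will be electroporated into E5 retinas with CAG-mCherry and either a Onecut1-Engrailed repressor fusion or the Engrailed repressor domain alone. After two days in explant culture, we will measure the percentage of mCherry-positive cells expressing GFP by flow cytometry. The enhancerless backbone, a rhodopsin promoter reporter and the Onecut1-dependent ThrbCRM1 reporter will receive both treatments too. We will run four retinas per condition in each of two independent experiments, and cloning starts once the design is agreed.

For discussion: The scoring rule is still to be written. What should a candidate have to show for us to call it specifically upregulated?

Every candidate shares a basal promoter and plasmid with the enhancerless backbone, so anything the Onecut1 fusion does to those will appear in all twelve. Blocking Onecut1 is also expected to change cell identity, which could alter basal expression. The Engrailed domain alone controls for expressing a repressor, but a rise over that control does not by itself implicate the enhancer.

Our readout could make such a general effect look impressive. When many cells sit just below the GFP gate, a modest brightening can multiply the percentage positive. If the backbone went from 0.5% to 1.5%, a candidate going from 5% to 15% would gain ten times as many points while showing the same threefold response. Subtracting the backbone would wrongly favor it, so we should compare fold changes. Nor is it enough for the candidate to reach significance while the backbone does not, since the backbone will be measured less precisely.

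That example assumes, though, that the backbone has cells near the gate at all. Without an enhancer it may be essentially dark under both treatments. A general brightening could then triple the count for any weakly active enhancer while leaving the backbone with a few stray events, and all twelve candidates might look specific. Nor can we pick a fixed fold cutoff, because we do not know how large that general effect is.

The comparison we need is a working enhancer outside the rod and cone programs, which rules out rhodopsin and ThrbCRM1. We should clone one from an unrelated cell type, for example bipolar cells, into the same backbone and run it with both the fusion and Engrailed alone, confirming that it gives enough positive cells for a stable ratio.

Our score is then the candidate's fold change divided by this reference's fold change. We call specific upregulation when the candidate itself rises and the score is clearly above one in both experiments, with confidence intervals adjusted for twelve candidates.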